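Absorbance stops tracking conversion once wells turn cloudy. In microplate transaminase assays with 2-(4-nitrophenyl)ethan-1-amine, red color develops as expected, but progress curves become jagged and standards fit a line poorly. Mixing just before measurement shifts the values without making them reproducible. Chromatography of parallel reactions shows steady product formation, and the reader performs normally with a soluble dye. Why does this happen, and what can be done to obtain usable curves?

The red product is precipitating. The aldehyde formed from this donor condenses with remaining amine to give a poorly soluble colored compound, whose particles scatter light, clump and settle. Absorbance then depends on what happens to lie in the beam, and mixing only redistributes the particles.

Seal 200 µL reactions with clear adhesive PCR film and incubate film side down at 600 rpm, so the pigment collects on the adhesive as a transparent layer. At each time point, turn the plate upright, read through the film at 440 nm (averaging nine positions per well), and invert again. Never replace the film, since it holds your signal. Calibrate with 0.1 to 1.0 mM pyruvate reacted to completion the same way, and stay within that range. Films may differ, so check yours for linearity and leaks.

Alternatively, dissolve the pigment. Run a separate well for each time, quench with one to three volumes of DMSO or acetonitrile, and mix thoroughly. Test your strongest sample first, checking that the solid dissolves, the reaction stops and the color is stable. Use solvent-resistant plates, spin out the protein, and read the supernatant after a fixed delay, treating standards identically. A red pellet means you are still losing signal.

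For upright readings, use less enzyme and fit only the early, clear portion. Including 10 to 20% DMSO may extend that window if the enzyme tolerates it. Monitor 700 to 750 nm and discard points once that signal rises, since subtracting it will not correct for settled pigment.

Check any approach against your chromatography. If agreement remains poor, keep this donor for finding hits and measure rates by HPLC, or use 1-phenylethylamine and follow acetophenone at 245 nm in UV-transparent plates.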